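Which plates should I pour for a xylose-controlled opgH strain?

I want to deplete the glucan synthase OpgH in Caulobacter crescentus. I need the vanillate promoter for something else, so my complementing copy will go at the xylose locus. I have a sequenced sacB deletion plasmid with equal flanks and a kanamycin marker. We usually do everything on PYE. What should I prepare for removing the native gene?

Most people would add xylose to PYE and expect half the resolved colonies to be deletions. For opgH, that can yield essentially none, however many you pick. Pour M2G minimal plates with xylose instead.

PYE has low osmolarity, which is when periplasmic glucans protect the envelope. Cells with altered OpgH expression may manage steady growth there yet fail during transformation or selection. That explanation is unproven, and the evidence is qualitative, but swapping promoters gives you no reason to assume you are safe.

Keep cells in M2G plus xylose at 30°C through recovery, kanamycin selection, outgrowth, sucrose counterselection and patching. Give plates three to five days. Test about 24 sucrose-resistant, kanamycin-sensitive colonies using primers outside the flanks. If all are wild type, recheck the medium and whether your promoter supplies enough OpgH before testing others. Confirm that hits need xylose by spot dilution and microscopy.

Afterward you can grow the strain in PYE with inducer, but go back to M2G whenever you add another construct.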